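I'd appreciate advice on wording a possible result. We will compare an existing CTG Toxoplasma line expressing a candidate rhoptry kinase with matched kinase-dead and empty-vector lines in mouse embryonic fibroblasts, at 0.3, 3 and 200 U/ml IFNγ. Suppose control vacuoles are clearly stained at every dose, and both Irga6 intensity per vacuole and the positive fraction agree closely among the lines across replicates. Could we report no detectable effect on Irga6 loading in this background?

You could. A negative deserves suspicion when it rests on heavy induction or counting alone: in these fibroblasts, 200 U/ml conceals the Irga6 loss caused by ROP18 in CTG, and counts overlook vacuoles that merely get dimmer. Your design already includes intensity at 0.3 U/ml, with measurable loading on both of the proper controls, so there would be nothing to repeat. If the readings come out as you describe, show both measures and state that the candidate, expressed in CTG, had no detectable effect on Irga6 loading in these cells.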